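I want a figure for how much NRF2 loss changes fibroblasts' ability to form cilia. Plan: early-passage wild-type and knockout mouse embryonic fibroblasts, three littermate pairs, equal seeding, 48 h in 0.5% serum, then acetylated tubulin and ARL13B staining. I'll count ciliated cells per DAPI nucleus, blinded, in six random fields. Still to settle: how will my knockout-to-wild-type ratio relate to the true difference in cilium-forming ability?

I first ask what else differs between these cultures at fixation. Cilia form mainly outside the division cycle, so unequal proliferation could pass for unequal ability. However, early-passage fibroblasts arrest well after 48 hours in 0.5% serum. If, as a rough estimate, 5% of one genotype and 15% of the other still cycled, the ratio would shift by only about a tenth. To fake a halving, about half the knockout cells would have to keep dividing, which is unlikely when NRF2 loss tends to slow growth.

Next I wonder about density, since knockout cells tolerate oxidative stress less well and could end up sparser. Counting per nucleus corrects for cell number, though not for the encouragement that crowding gives ciliation. With equal seeding, early passage and little growth during starvation, I expect that remainder to be small, and your DAPI counts will reveal any large gap.

I therefore expect your ratio to sit near the true difference in ability to ciliate under serum starvation, with no substantial built-in bias. I'd go ahead, calculate the ratio within each littermate pair, and report nuclei per field alongside it. Only a difference as small as roughly 10% would make me want Ki-67 staining before interpreting it.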